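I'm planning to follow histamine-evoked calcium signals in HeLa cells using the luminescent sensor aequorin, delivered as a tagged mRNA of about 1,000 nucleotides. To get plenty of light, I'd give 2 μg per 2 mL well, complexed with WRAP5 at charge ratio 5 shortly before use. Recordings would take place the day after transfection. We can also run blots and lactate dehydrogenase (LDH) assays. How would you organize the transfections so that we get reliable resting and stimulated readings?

The detail that matters is 2 μg of particles mixed just before use. In HeLa cells, expect that to release about 20% or more of the LDH, at or above the toxicity cutoff. Damaged membranes let calcium in, so extra sensor could come at the cost of the baseline you want to measure.

Drop to 1 μg, which is nontoxic fresh, and set it up this way.

1. Plate 220,000 cells per well in six-well plates, 24 hours ahead.
2. For each well, bring 3 nmol (6.3 μg) of WRAP5 to 100 μL in 5% glucose, and do the same with 1 μg of mRNA. Pipette the mRNA into the peptide and allow 30 minutes.
3. Put the 200 μL onto cells in 1,600 μL of serum-free DMEM, because serum present during uptake reduces expression.
4. Four hours later, add 200 μL of fetal bovine serum. Take your measurements 20 hours after that.

If the light is sufficient, you are done. If it isn't, particles kept mixed at 4 °C for 30 or 90 days cause very little leakage at 2 μg and still express well. They have not been shown to beat the lower dose, so make them earn their place.

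5. Mix two batches with twice the mRNA and peptide in the same volume, and refrigerate them for 30 days. A single day will not remove the toxicity. Keep matching unmixed mRNA at −80 °C and peptide at 4 °C.
6. Test each aged batch at 2 μg beside fresh 2 and 1 μg from those stocks, sharing a plate and a blot for the tag.
7. Include untreated cells and cells lysed with 0.1% Triton. Work out percent toxicity as 100 × (treated − untreated) ÷ (lysed − untreated).

A nontoxic result for fresh 2 μg makes aging unnecessary. Otherwise, switch to aged particles if both batches stay below 20% and make more sensor than fresh 1 μg. If they fall short, or you can't run the comparison, record with fresh 1 μg.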